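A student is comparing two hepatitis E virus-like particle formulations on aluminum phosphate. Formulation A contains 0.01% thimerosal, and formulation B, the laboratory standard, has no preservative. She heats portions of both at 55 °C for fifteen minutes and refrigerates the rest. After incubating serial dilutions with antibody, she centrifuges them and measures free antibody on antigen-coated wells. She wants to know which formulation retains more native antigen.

1. Which control must she choose for heated A?

She must use unheated A, thimerosal included, diluted identically in the same run.

2. Why could B mislead her?

Thimerosal reaches the wells and can lower the top plateau and alter the slope. Weaker color suggests more antigen, potentially masking loss. The error's size is uncertain, but overlaying both unheated curves reveals any distortion.

3. How does she calculate retention?

She fits each control with a four-parameter logistic, keeps its plateaus and slope for its heated partner, and takes 100 × control EC50/heated EC50.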